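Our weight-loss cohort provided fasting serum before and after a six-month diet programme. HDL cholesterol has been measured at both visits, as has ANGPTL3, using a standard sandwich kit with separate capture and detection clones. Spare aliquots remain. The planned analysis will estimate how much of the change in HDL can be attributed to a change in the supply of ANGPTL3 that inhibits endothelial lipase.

Kit readings arise from antibodies binding two different epitopes, so they combine inhibitory trimers with the apparently inactive monomers that seem to dominate serum. Dieting might shift that mixture. We will therefore remeasure both visits using one monoclonal for capture and detection, which requires an oligomer, against a verified trimer standard. In size-fractionated serum, spiked wild type must raise the early trimer peak, while spiked monomeric mutant must barely alter that signal. After checking ANGPTL3/8 cross-reactivity, we will model HDL change against trimer change and report trimer-to-total ratios at each visit.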